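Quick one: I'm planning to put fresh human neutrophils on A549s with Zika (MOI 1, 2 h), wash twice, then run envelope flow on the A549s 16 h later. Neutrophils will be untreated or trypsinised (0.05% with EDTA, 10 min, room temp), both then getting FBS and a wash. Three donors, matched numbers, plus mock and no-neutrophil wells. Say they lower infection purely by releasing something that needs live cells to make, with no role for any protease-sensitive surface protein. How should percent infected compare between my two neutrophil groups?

Trypsin works on the outside of the cell, clipping exposed proteins while leaving the membrane and the machinery inside intact. Ten minutes at 0.05% and room temperature is a mild treatment, so fresh neutrophils should come through alive and able to make and secrete things. The FBS then inhibits the enzyme, and the wash removes it along with the EDTA.

The thing I'd wonder about is whether leftover trypsin could digest the released factor, or damage the virus or the A549 surface, in just one group. That would need a meaningful amount of active enzyme to reach the wells. Serum has plenty of trypsin inhibitor, and you are also washing before the cells meet, so carryover is too small to matter. Both groups get the same serum and spin, so any stimulation from those steps is shared.

Under your assumption, then, percent infected should be about the same with untreated and trypsinised neutrophils, and both should be below the infected wells without neutrophils. The mock wells should sit at background and will set your envelope gate. Donors may differ in how strongly they suppress infection, so express each group relative to its no-neutrophil wells and compare within donor. You should see the two values track each other across the three donors, with no consistent rebound in infection after trypsin.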